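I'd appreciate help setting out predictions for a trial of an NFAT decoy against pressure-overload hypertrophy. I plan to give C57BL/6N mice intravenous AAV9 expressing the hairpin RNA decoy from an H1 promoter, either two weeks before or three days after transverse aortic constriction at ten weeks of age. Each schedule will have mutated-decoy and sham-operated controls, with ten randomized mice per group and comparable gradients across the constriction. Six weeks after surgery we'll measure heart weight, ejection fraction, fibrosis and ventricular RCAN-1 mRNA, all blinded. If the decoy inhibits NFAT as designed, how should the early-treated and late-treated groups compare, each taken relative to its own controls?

AAV9 expression builds over roughly one to three weeks. Pretreated hearts will therefore contain decoy at constriction, whereas late-treated hearts will face perhaps the first two weeks of overload with little protection. Calcineurin–NFAT signalling persists under overload, however, so late treatment still has about a month to act.

The vector will also reach liver and skeletal muscle, where H1 is active. To alter your comparison, NFAT inhibition there would have to change cardiac load or remodelling substantially, and differently between schedules. That is unlikely with a fixed constriction, comparable gradients and the same vector in both arms, and ventricular RCAN-1 reports inhibition in the heart itself.

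Relative to their own mutated-decoy controls, both groups should show lower heart weight, less fibrosis, better ejection fraction and reduced RCAN-1, with little change in shams. RCAN-1 suppression should be similar by week six. Expect both schedules to protect, with early treatment equal or somewhat better on structure and function, by a margin that ten mice per group may not resolve.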